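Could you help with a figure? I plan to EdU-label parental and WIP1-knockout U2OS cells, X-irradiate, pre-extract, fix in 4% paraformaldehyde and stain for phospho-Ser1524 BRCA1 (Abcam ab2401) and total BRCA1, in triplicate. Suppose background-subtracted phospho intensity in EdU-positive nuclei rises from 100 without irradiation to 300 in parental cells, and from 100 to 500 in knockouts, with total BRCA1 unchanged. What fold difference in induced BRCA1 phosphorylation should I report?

Let's start with what "induced" means: the signal added by irradiation. In parental cells we have 300 minus 100, or 200 units, and in knockouts we have 500 minus 100, or 400. Dividing 500 by 300 instead gives about 1.7, but that compares the final levels, including signal that was already there.

Could the cells simply contain different amounts of substrate? BRCA1 abundance varies through the cell cycle, and pre-extraction leaves only the retained pool. However, we are comparing EdU-positive nuclei, and total BRCA1 is unchanged after the same extraction, so neither explains the difference.

Next we ask whether all the fluorescence belongs to phospho-BRCA1. Constant nonspecific nuclear staining would distort the threefold and fivefold ratios, but it cancels when we subtract the unirradiated values. Cross-reaction with another damage-induced phosphoprotein would not cancel. To create the whole difference, though, it would have to supply at least half of the knockout's induced signal, and nothing here points to that. Staining irradiated, BRCA1-depleted cells would check it if the antibody has not been validated under these conditions.

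So we report 400 divided by 200, a twofold greater radiation-induced increase in phospho-Ser1524 BRCA1 signal in EdU-positive knockout nuclei. We should plot all four values and state in the legend that induction means irradiated minus unirradiated intensity, at the dose and time used.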